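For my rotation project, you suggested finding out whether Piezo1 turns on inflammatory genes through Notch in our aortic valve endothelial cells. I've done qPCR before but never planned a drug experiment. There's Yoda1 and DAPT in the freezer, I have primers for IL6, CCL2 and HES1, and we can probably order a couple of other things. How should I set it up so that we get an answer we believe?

Run four groups: vehicle, Yoda1, DAPT and both, with equal DMSO.

- Pilot 0.5, 2 and 5 µM Yoda1 at 2, 6 and 24 hours, choosing the lowest dose that induces your genes without damaging cells.
- Pretreat confluent cells with 10 µM DAPT for an hour, and leave it in.
- Run at least three independent experiments, ideally with different donors, and two stable reference genes.
- Order PIEZO1, NOTCH1 and control siRNAs, since neither drug proves specificity.
- DAPT can reduce Yoda1 calcium entry, so modest drops needn't mean Notch. Check with fura-2, and corroborate with 5 µM GI254023X, an ADAM10 inhibitor that blocks Notch cleavage and appears to spare calcium.

HES1 should rise with Yoda1, and DAPT should block that. If IL6 and CCL2 follow suit, confirm with the knockdowns. If their induction persists, it is probably Notch independent. Compare Yoda1 with vehicle and the combination with DAPT alone, testing the interaction on delta Ct values.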